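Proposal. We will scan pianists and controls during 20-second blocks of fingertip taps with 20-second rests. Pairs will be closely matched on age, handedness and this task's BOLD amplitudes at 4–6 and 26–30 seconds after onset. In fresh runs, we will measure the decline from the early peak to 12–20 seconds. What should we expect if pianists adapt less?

Review. A derived index can single out a group simply because some unrelated contributor is unevenly distributed. With repeated taps, that contributor would be the undershoot, which mounts up during the block. People with less of it keep a higher plateau, imitating reduced adaptation.

For this to bias a comparison, however, the groups must differ in undershoot. Your 26–30-second window samples it, and your pairs are matched there as well as at onset. These are the conditions under which a sustained difference is credible evidence about adaptation. If your hypothesis holds, expect a higher plateau and a smaller decline in pianists. Run the comparison as proposed.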